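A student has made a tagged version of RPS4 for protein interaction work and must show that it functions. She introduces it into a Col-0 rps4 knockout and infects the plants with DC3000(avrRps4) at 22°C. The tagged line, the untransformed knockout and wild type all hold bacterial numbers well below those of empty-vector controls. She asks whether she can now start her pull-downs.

**Has she validated the tag?**

No. The knockout resists without it. At 22°C, backup defenses, partly from Columbia's SNC1, can substitute for RPS4.

**What should she change?**

She should grow and infect all three lines at 24°C, where the knockout can become fully susceptible while wild type stays resistant.

**What would justify proceeding?**

The tagged gene must restore wild-type protection, calculated as mean log10 empty-vector count minus mean log10 effector count. Because laboratories disagree about this temperature effect, she must first confirm that her untransformed knockout loses protection.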